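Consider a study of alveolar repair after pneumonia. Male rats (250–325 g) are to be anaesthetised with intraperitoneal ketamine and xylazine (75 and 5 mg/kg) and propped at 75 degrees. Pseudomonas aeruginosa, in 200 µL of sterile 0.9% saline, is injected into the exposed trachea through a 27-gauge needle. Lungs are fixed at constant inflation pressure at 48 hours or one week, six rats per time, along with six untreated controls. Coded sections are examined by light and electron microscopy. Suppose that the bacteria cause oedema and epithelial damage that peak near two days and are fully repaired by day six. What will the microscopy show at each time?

The obvious expectation is that the 48-hour lungs will show injury near its peak, while the one-week lungs, taken a day after repair is complete, will look much like the controls.

Because the controls are untreated, one might ask whether the anaesthetic, surgery or liquid could cause damage that gets blamed on the bacteria. To alter the picture, these would have to kill an appreciable number of rats or injure alveoli for days. The volume is only about 0.6 to 0.8 mL/kg, roughly a tenth of one resting breath, and that much isotonic saline is absorbed within hours. The ketamine and xylazine doses are routine, and a 27-gauge puncture leaves a tiny wound far from the alveoli. Any slight irritation should have largely settled by 48 hours, and it would not produce alveolar flooding with epithelial destruction. Fixation at constant pressure also keeps uneven inflation from masquerading as septal thickening.

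The straightforward expectation therefore holds. At 48 hours, light microscopy will show patchy injury, mostly in the dependent regions reached by the inoculum, with protein-rich alveolar fluid, fibrin, neutrophils, thickened septa and fluid cuffs around vessels. Electron microscopy will show swollen, blebbed or detached type I cells, stretches of bare basement membrane and a widened interstitium. Type II cells may already be enlarging and multiplying at the margins.

At one week, the airspaces will be clear and the septa thin, with continuous epithelium and intact junctions over the basement membrane. A few extra macrophages or type II cells may linger, but the oedema and epithelial damage will be gone, and the coded sections will be difficult to tell from those of untreated rats.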